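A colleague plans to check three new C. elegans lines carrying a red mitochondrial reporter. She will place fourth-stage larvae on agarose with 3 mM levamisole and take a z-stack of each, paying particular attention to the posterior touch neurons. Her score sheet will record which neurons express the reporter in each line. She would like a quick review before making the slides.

Levamisole would matter if she were measuring baseline transport. At this dose and stage, it roughly doubles the share of mitochondria moving in posterior touch neurons compared with drug-free restraint under a membrane. Her score sheet, though, records only which cells express the reporter, and a labeled neuron is labeled whether its mitochondria are moving or stationary. Paralysis will help her get sharp stacks. She should identify cells by position and shape, keep imaging settings consistent across the three lines, and make the slides as proposed.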